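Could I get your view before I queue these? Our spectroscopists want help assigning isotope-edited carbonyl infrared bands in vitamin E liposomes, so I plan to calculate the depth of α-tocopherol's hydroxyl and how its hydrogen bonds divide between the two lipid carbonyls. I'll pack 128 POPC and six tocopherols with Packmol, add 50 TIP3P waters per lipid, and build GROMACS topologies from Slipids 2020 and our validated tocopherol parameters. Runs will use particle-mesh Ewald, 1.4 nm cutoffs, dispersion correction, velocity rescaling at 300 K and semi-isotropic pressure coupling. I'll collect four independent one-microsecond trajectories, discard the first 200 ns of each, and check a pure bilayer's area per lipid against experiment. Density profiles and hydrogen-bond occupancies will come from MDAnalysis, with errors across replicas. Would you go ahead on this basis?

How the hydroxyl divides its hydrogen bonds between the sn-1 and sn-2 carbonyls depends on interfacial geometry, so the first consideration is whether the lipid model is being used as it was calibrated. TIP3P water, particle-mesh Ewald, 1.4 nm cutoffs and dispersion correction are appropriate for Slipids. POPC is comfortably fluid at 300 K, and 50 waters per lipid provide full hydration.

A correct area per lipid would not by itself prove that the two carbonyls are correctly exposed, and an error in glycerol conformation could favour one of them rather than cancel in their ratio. Choosing the 2020 revision assumes that a better headgroup and glycerol description also means better esters. That seems safe, since the groups are adjacent, the release is newer and the area remains accurate. But could refitting the backbone change how the chains leave it? Those torsions help position both carbonyls, so improving one segment might displace the next.

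Reasoning only raises that possibility, and the answer comes from a small body of computational experiments on this force field. In POPC at 300 K, the update describes upper sn-1 order less well and places both esters at essentially the same depth. The original version keeps sn-1 deeper, as expected on structural grounds. Tocopherol's hydroxyl would therefore be choosing between two artificially level acceptors, however well its own parameters were validated. How far this shifts the occupancies is not established, but a chain-specific infrared assignment is directly exposed to it.

The four production runs should use the original Slipids POPC with the same settings, with its poorer glycerol order reported as a limitation. Before they are queued, about 200 ns of the planned pure bilayer should confirm that the sn-1 ester lies closer to the midplane than sn-2 by more than the block-averaged uncertainty.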